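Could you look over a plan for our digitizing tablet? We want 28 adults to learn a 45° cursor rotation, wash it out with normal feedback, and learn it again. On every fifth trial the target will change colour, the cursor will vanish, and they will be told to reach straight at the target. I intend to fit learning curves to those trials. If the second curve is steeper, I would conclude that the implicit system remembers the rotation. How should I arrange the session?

Interleaved no-feedback probes can rise faster on a second exposure even when the final aftereffect shrinks. That early gain is small and its support is marginal and retrospective, but it makes your planned inference unsafe. Adults do relearn faster on rotation trials, while their aftereffects fall by roughly 3–5° following washout with feedback. One possible source of the probe gain is an occasional failure to drop the aim, which is larger early in relearning.

Remove the switching by using a clamp, in which the cursor follows a fixed direction wherever the hand goes.

1. Use four targets, with one reach to each per cycle.
2. Collect 10 baseline cycles without feedback and 10 with an accurate cursor.
3. Clamp the cursor 15° off target for 100 cycles. Tell people to ignore it and reach straight.
4. Measure the aftereffect over 10 no-feedback cycles.
5. Wash out for 60 cycles. Reverse the clamp until median hand direction stays within 5° of the target for six cycles, then give at least 30 cycles of accurate feedback.
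6. Repeat steps 3 and 4 with the same pauses.

Compare the exposures on cycles 3–7 for early learning, the last ten clamp cycles for late learning, and the first aftereffect cycle. You need both kinds of block, because an aftereffect reveals decreases that probes can miss but gives no early rate. Also plot late washout, since a hand angle that stays elevated or rebounds after a break indicates leftover adaptation, which can imitate savings.

The other essential change is a control. Washout feedback itself suppresses later adaptation, so a weaker second response cannot simply be credited to having met the perturbation before. Book your 28 adults for the two-clamp session, and recruit another group whose first and only clamp follows the same total amount of accurate-cursor practice.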